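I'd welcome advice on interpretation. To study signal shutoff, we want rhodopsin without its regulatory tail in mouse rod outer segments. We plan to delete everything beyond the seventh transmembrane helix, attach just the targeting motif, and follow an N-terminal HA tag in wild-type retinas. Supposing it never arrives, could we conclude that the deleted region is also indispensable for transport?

You would be explaining a broad removal by one of its consequences. Such treatments often disturb supporting structure too, which inflates the apparent role of their target. Detergent clearing of brain, for instance, removes lipids but also expands the tissue, so lipids probably get excessive blame for the lost MRI contrast.

Your side effect is deleting the lysine immediately beyond the helix, which probably keeps it properly embedded. The resulting retention in the endoplasmic reticulum would make a whole region seem essential when one residue permits some delivery.

Treat failure as inconclusive until you have restored that lysine, since the motif may only get the protein out with its help. Make lysine-containing versions with and without the motif, alongside both flush-cut versions. If only lysine plus motif reaches the outer segment, even partly, the remaining region isn't indispensable in these rods.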